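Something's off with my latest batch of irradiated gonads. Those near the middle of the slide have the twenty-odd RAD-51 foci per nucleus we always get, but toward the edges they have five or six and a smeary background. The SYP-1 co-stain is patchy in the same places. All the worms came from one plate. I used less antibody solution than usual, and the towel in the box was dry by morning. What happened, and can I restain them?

The slide almost certainly dried from the edges inward during the overnight incubation. Less solution and a dry box would leave both antibodies staining poorly there, with dried antibody causing the smear.

You can try restaining, but drying damage is often permanent. Soak off the coverslip in PBST, wash well, reblock and repeat both antibody steps, treating the result as qualitative. Image the central gonads first, and count only those with continuous SYP-1 tracks and clean background. If that leaves too few, dissect a fresh batch.

Next time, return to your usual volume, typically 30 to 50 microliters under a Parafilm square. Keep the slides level and raised above soaked towels, with a little standing water, in a sealed box at 4°C.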